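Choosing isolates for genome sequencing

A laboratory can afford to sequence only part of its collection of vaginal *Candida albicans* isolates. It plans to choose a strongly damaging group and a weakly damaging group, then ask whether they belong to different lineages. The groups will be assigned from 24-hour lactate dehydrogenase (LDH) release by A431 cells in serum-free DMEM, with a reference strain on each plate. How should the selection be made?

The selection is useful only if the assay detects ordinary isolates, which a vigorous reference cannot demonstrate. Vaginal isolates can filament poorly in shaken, serum-free DMEM despite hyphal growth by the reference, whereas most filament in buffered RPMI-1640. A DMEM screen might therefore lump different isolates together at baseline, though evidence of this is anecdotal.

Where the cells tolerate it, begin with serum-free, phenol red-free RPMI. Infect confluent, overnight-starved monolayers under CO₂ at one yeast per 100 cells, and measure LDH after 24 hours. Pilot four to six isolates and the reference in both media, at this and a higher dose, inspecting hyphae at 4 and 24 hours. Include uninfected and full-lysis controls for each medium. Retain DMEM if signals are clear and rankings similar, and choose RPMI if it alone reveals damage.

Calculate relative damage as (isolate − uninfected) / (reference − uninfected). In RPMI, most values should lie between roughly a tenth and a third. Fine rankings are not established, so choose the medium first, and sequence only groups that it clearly separates.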